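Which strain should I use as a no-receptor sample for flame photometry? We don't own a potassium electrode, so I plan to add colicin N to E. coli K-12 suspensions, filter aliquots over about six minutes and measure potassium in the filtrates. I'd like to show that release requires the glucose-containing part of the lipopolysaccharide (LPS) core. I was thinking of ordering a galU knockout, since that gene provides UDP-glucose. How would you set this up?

Order ΔwaaF as your control. ΔgalU releases potassium almost like wild type after colicin N, and a flame photometer will see that release just as an electrode would. You would get a failed control, or wrongly decide that this part of the core is unnecessary.

The transferase mutants ΔwaaF (heptose) and ΔwaaG (glucose) give no induced efflux with 100 molecules per cell over seven minutes at 37°C. That is probably because colicin N cannot bind specifically to a core that stops short of the first glucose. I favour ΔwaaF since it is resistant by growth too, while ΔwaaG and ΔgalU are partly sensitive. Don't substitute ΔwaaQ, which still gives a partial efflux response.

Here is how to qualify the control.

1. Grow the parent, ΔgalU, ΔwaaG and ΔwaaF together in separate flasks. Wash them and resuspend at equal density in the same low-potassium buffer.

2. Split each suspension. Give one half your intended colicin dose and the other the same volume of buffer.

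3. Filter aliquots before the addition and at fixed times through your last planned time point. Handle every sample identically.

4. Read the filtrates against potassium standards made in that buffer. Subtract each strain's untreated value from its treated value at each time.

5. Check that the parent responds, then compare ΔgalU with its matching transferase mutant, ΔwaaG. If both match untreated cells, either can serve. If both respond, neither can. If only ΔgalU responds, as I expect, discard it as a control.

6. In that last case, run an LPS gel before making any claim that glucose is dispensable. Full-core bands like the parent's would support the possibility that ΔgalU is leaky, though their absence wouldn't rule it out.

Repeat the comparison whenever you raise the dose or extend sampling, particularly for ΔwaaG. Use ΔwaaF for the main series once its treated and untreated filtrates agree throughout.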